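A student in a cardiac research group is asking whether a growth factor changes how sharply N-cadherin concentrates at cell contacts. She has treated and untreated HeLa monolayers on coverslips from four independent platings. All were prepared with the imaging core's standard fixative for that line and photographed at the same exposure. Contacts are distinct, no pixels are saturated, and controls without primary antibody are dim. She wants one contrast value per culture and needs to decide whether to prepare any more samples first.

A hasty result based on peak brightness alone would mistake a general rise in fluorescence for sharper junctions. The right measure follows from how the image forms.

1. Each pixel contains a detector offset, diffuse fluorescence and any signal from a labeled structure. Measure the offset in a dark frame and subtract it.

2. Call the diffuse contribution B and the junctional contribution S. A line across a contact then has a valley near B and a peak near B + S.

3. Divide peak by valley to obtain R = (B + S)/B = 1 + S/B. A uniform change in illumination cancels, and R approaches one as the junction disappears.

4. S depends on both the amount of protein and the fraction that antibodies can still recognize after fixation. If fixation makes that fraction very small, R will be low whatever the biology.

5. Ask whether that loss is expected here. It occurs when glyoxal recipes containing acetic acid are carried into mouse heart tissue, where N-cadherin contrast can fall severalfold. There, one starts with plain 3% glyoxal in PBS and tests acid and ethanol separately. These samples are HeLa monolayers. Acidified glyoxal is effective in cultured cells, so even if the core's recipe contains acid, the cardiac concern does not apply. The distinct contacts agree with that expectation.

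6. Keep the existing coverslips and the usual fixative. Select contacts by a fixed rule with treatment labels hidden, and draw lines of equal width perpendicular to them.

7. For each line, average the valleys on either side and divide the peak by that average.

8. Average R within each culture, then compare treated with untreated cultures within each plating. The four platings are the independent replicates.

She can proceed with the analysis as planned. A consistent increase in R would indicate greater junctional enrichment relative to the surrounding cell.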